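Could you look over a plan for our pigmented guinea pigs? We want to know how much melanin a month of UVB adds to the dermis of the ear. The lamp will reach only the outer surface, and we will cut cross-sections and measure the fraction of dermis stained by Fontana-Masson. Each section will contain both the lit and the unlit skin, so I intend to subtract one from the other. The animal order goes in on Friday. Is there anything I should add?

Subtracting the unlit side is the customary shortcut, but it works only if that side stays at its untreated value. In C57BL/6J mouse ears given repeated dorsal UVB, it does not. Dermal melanin climbs on the exposed face and drops below unirradiated levels on the shaded face, so the subtraction counts the drop as extra pigment. That is known for young female mice, and it isn't established for guinea pigs, so design your experiment to check.

Order matched animals that will get the same hair removal and anaesthesia without UVB. Stain their sections together with the irradiated ones, and score dermis and epidermis separately on each surface. Estimate the gain by comparing outer dermis between groups. Then compare inner dermis between groups. A lower value in the irradiated animals means your subtraction would have inflated the answer. Before saying the ear gained dermal pigment overall, compare the totals for both surfaces between groups as well.

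Put the unirradiated guinea pigs on Friday's order, and measure every change against them.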